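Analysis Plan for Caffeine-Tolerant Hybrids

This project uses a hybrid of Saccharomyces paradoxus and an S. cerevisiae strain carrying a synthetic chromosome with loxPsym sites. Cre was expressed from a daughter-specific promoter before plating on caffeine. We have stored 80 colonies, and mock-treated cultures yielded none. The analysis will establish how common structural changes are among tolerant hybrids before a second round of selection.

Daughter-specific expression lets mother cells escape Cre while recombining cells suffer death or slow growth. Mock-treated plates do not measure this background within the induced culture, so all stored colonies will begin as candidates. Limited evidence from haploid yeast suggests that unrearranged survivors can be the majority, and we will measure their frequency in this hybrid directly.

We will draw isolates at random and amplify across loxPsym sites, allowing detection of inversions as well as deletions. A random subset of negatives will undergo sequencing, with split-read and coverage analysis. The primary estimate will be p + (1 − p)q, with p denoting the proportion positive by PCR and q the proportion of sequenced negatives that are rearranged. We will give both denominators and the uncertainty from both stages.

For round two, we will introduce a heritable, Cre-invertible Ura+ to Leu+ reporter into a hybrid lacking functional URA3 and LEU2. A time course of switching and viability will set the induction length. Plates will lack leucine and contain just enough caffeine to block the parent. Survivors will undergo the same genotyping.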